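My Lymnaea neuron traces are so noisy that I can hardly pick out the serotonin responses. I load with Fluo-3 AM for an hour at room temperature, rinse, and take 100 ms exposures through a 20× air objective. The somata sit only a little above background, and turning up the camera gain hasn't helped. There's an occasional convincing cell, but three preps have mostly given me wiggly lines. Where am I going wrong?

Most likely you're collecting too few photons. Fluo-3 is very dim at resting calcium, AM esters often load molluscan neurons poorly, and a 20× air objective may gather little light. Gain amplifies the photon noise along with the signal, so it can't rescue that.

Start with loading. If these are ganglia, remove the outer sheath and open the inner one, softening it with a brief protease treatment if necessary. Your occasional good cell may simply be the best exposed. Try 5 to 10 µM Cal-520 AM, or Oregon Green BAPTA-1 AM for a brighter baseline, from fresh stock in dry DMSO with 0.02 to 0.04% Pluronic in the bath. Load for 60 to 90 minutes in the dark, then allow 30 minutes after rinsing for de-esterification.

Next, collect more light. Serotonin responses usually last seconds, so use 300 to 500 ms exposures at about two frames per second with 4×4 binning, and borrow the highest numerical aperture objective you can, ideally water immersion. Average over the soma, avoiding heavy pigment, and subtract nearby background. Inspect raw ΔF as well, since dividing by a baseline close to zero makes ΔF/F very noisy.

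To separate the causes in one session, image an unloaded prep at the same settings, then challenge a loaded one with 40 to 50 mM KCl. Similar resting brightness and little KCl response point to failed loading. If the wiggles also appear in background regions, check room light, lamp flicker and bath level, while opposite changes at opposite edges of a soma indicate movement. A clean KCl response means the imaging works and the serotonin effect may really be small, as some Lymnaea neurons are inhibited or barely change their calcium. In that case, try fresh 10 to 100 µM serotonin on an identified cell that it excites.

If loading stays poor, inject the salt form of Oregon Green BAPTA-1 through a microelectrode. You'll get fewer cells, but these large somata suit it well.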